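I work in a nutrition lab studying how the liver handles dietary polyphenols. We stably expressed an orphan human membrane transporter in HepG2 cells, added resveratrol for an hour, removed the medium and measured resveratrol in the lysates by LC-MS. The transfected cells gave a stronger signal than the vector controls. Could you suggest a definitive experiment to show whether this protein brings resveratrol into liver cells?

Build the experiment around a complete resveratrol balance, and keep the medium this time. Liver-derived cells sulfate and glucuronidate resveratrol, so the parent can move in the opposite direction to the cellular total. In plant cells, an exporter can even raise a free phenolic while depleting its conjugates. Whether that happens in your line needs testing.

Start by comparing dosed and undosed controls, searching lysates and media for sulfates (+79.957 Da) and glucuronides (+176.032 Da). Then dose equal numbers of transfected and vector cells, separate them quickly from the medium, and freeze both. Quantify the parent and each conjugate against matching standards.

For each well, divide the summed cellular moles by the summed moles in cells plus medium. Check that both lines return a similar proportion of the dose. A larger cellular share with less outside favours uptake, whereas a smaller share with more outside favours efflux. An unchanged share with different conjugate proportions suggests altered metabolism or compartmentation.

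Mammalian cells often export the conjugates themselves, so identifying the transported form will take membrane vesicles or liposomes.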